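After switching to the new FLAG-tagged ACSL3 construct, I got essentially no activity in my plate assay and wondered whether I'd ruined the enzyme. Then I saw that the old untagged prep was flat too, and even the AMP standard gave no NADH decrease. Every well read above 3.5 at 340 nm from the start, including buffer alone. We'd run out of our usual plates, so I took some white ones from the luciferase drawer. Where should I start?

Start with the plates. Opaque white plates block the light path, so an absorbance reader gives an off-scale value in every well, including buffer alone. That explains the flat AMP standard and both flat preps, and the run tells you nothing against your FLAG construct.

Borrow some clear, flat-bottomed plates. UV-transparent ones are best, although ordinary clear polystyrene is usually fine at 340 nm, as are white plates with clear bottoms. Before using any enzyme, read buffer alone and your complete mix. Buffer should be around 0.1 or less, and 0.3 mM NADH in 200 µL should add about 1.0 in a standard 96-well plate. Then add 50 µM AMP, which should consume 100 µM NADH and lower the reading by about 0.35. If buffer is still off scale in a clear plate, check for an opaque seal, the wrong plate definition or something obstructing the reader's light path.

If you can't get clear plates today, use a UV-compatible cuvette. You could also follow NADH fluorescence in the white plates, exciting at 340 nm and reading from the top at 460 nm, with NADH reduced to about 50 µM, a low gain and a standard curve.

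Once AMP responds, run fresh reactions with the tagged and untagged preps side by side at matched ACSL3 amounts, each with a control lacking fatty acid. That will be your first real test of the tag.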